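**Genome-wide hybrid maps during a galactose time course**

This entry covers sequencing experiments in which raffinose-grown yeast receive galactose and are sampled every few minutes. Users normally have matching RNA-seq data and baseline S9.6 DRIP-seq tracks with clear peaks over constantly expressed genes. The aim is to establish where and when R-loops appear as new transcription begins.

1. Use cells expressing FLAG-tagged RNase H1, because it binds hybrids in vivo.
2. Fix each sample with 1% formaldehyde for 10 minutes before pelleting. Freshly induced hybrids may not survive DRIP's unfixed extraction, and deeper sequencing cannot restore them.
3. Quench, lyse, sonicate, immunoprecipitate FLAG, reverse crosslinks and sequence (R-ChIP). Include uninduced and induced empty-vector samples, since active genes attract background.
4. Treat flat DRIP tracks as unresolved, because peaks elsewhere validate only those loci. Compare both assays at your targets, as R-ChIP's advantage is not broadly established.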